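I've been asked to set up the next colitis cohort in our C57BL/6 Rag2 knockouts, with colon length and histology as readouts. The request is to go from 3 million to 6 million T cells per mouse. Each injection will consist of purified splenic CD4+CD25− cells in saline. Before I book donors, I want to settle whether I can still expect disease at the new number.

I know of one transfer in which doubling the cells abolishes colitis, so I should see whether mine resembles it. That happens with whole splenocytes depleted of CD25+ cells, where 20 million make these hosts very ill and 40 million leave them healthy. The larger inoculum carries roughly 6 million conventional CD4 cells, which is just the number I have been given.

That number cannot protect by itself, though. B cells and residual Foxp3+ regulatory cells both have to be there too. My syringes will hold purified CD4 cells, and Rag2 knockouts make no mature B cells of their own. Some CD25−Foxp3+ cells will come through the purification, but without B cells the combination is incomplete. Six million purified, Treg-depleted CD4 cells given alone do cause colitis.

So I have no reason to add a dose comparison or argue for fewer cells. I'll do the routine purity stain, weigh the mice regularly, apply our humane endpoints and have the sections scored blind. I'm booking enough donors for 6 million cells per recipient.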